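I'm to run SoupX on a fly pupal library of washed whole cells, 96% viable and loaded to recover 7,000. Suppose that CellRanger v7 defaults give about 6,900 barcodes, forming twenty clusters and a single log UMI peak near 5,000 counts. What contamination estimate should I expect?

Heavy leakage from dead cells is the obvious fear, but washing and that viability make it unlikely.

I am letting software choose the objects from which a background level is inferred, and blanks slipping into such a set can exaggerate the level. With CellRanger, thousands of excess low-UMI calls can raise SoupX's estimate severalfold, probably because empty droplets read as pure contamination.

That requires an excess, however, and 6,900 against 7,000 is none. Nor is there a second, low peak where those barcodes would gather. These are the conditions in which automatic calls can be used as they stand.

I expect the ordinary whole-cell range, roughly 0–10%. I'll supply the default cells, their clusters and the raw matrix, run `autoEstCont`, read the estimate and continue to `adjustCounts`.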